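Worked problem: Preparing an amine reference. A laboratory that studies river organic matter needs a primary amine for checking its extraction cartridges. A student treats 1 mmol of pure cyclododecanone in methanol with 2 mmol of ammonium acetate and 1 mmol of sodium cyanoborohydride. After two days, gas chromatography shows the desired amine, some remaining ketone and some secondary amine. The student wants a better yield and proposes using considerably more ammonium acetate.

The proposal is sound. Extra reagent calls for caution when the substrate is natural organic matter, where raising ammonium and hydride together beyond an intermediate dose can weaken labeling. In such mixtures the dose is calculated against total oxygen, and a low nitrogen signal cannot distinguish too much reagent from too little without a dose series.

This flask, however, holds one pure ketone in a known amount, and its products are measured directly. Ordinary synthetic practice applies. Excess ammonium favors imine formation and helps ammonia compete with the product amine for the remaining ketone, which suppresses the secondary amine.

Repeat the preparation with 10 mmol of ammonium acetate and 1 mmol of cyanoborohydride per millimole of ketone. Stir at room temperature and follow the disappearance of the ketone by gas chromatography. Quench in a fume hood, since acid can release hydrogen cyanide, then make the mixture basic and extract the amine. Purify it and confirm its identity by NMR. There is no need to bracket the dose before proceeding.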